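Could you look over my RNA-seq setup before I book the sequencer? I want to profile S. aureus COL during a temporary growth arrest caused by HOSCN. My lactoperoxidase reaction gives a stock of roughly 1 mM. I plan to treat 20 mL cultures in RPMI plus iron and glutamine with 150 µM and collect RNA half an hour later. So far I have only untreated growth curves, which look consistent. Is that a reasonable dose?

Switch to LB before settling the dose. Although RPMI's low thiol content ought to favor HOSCN, COL barely slows there even at 250 µM, when your stock would already make up a quarter of the culture. In LB, expect 135–250 µM to stall growth reversibly for one to two hours.

Use fresh, enzyme-free filtrate, assayed with 2-nitro-5-thiobenzoate: molarity = ΔA412 × dilution factor / (2 × 14,150) at 1 cm. Split three independent cultures at OD540 0.5, add 0, 95, 135, 175, or 250 µM in buffer-matched volumes, and track growth for four hours. Pick a delay that extends past your harvest, probably with 175 µM.

Before booking, verify that viable counts at 30 minutes are no lower than before dosing and that merA, the HOSCN reductase gene, is induced, roughly 30-fold on a Northern blot.

The medium effect is unexplained and thinly documented. If RPMI is essential, first try your highest dose in both media from one batch. Arrest in LB alone implicates the medium, while arrest in neither calls for checking the stock.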